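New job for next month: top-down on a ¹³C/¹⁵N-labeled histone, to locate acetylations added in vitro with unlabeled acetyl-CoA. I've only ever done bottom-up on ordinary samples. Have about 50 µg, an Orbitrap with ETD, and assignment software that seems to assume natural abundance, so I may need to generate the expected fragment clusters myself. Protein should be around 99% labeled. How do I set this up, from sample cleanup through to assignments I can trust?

I'd use targeted ETD with your own fragment list, rehearsing on unlabeled histone.

1. Reserve 10 µg unacetylated as a control. Desalt 5 µg portions on C4.
2. Nanospray at 1–2 µM in 50% acetonitrile, 0.1% formic acid.
3. Fit enrichment to the control's intact envelope, since 99% leaves several light atoms per molecule.
4. Isolate each acetylation state at high charge. Try 3–10 ms ETD at 120,000 resolution or higher, averaging for several minutes.
5. Simulate c and z• clusters with IsoSpec, adding natural-abundance acetyls (42.0106 Da each). Just editing abundances in MATLAB's isotopicdist can shift peaks beyond your matching tolerance, so check any simulator at 100% labeling against a hand-calculated mass, expecting agreement well within 1 ppm.
6. Match whole envelopes within 5–10 ppm, validating on the control first.
7. Require fragments bracketing each site. Both acetylated and unacetylated versions of a fragment indicate positional isomers.

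If coverage stalls, try EThcD, then middle-down (Glu-C for H3, Asp-N for H4).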